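What cells have lately been fed shapes how they meet a challenge, however carefully the challenge is standardised. Probiotic E. coli, for example, are screened for safety by exposure to blood serum. A strain that dies after growth in rich broth may multiply after growth in glucose minimal medium, by an unknown mechanism. Testing only broth cultures makes a property of the preparation look like a property of the strain.

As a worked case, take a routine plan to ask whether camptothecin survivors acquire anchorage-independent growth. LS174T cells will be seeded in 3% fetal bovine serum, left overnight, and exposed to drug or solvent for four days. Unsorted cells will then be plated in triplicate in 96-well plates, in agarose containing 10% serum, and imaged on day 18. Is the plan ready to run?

Here too, a single preparatory medium is trusted to reveal what the cells can do. Whenever that medium alters their state, the control reports the preparation as much as the cells. The treatment medium corresponds to the broth, and the agar to the killing test. The direction has to be learned separately, because poorer medium helps those bacteria but hinders this line. The solvent control will read low, exaggerating the survivors' advantage.

The plan needs another control. LS174T forms colonies after five days in 10% serum but few or none after five in 3%, and full serum in the agar does not make up the loss. The evidence is qualitative and the cause unknown. Add untreated cells grown in 10% from seeding, ideally with a drug arm beside them. Retain the 3% control, since the full-serum one alone could hide the drug's effect. Plate 5,000 viable cells per well, and compare efficiencies by subtraction within each serum level.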